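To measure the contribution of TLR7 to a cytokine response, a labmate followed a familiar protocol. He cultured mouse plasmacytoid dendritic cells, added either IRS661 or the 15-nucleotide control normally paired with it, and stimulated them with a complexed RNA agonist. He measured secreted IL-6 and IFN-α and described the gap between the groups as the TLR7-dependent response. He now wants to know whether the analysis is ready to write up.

The gap measures antagonism only if the control does nothing, and his design cannot show that. At 1 µM, this particular control can make mouse cells of this type release IL-6 and some IFN-α without an agonist. It can also raise agonist-driven IL-6, which exaggerates the antagonist's effect. Agonist-driven IFN-α may look unchanged all the while. Buying a purer batch is unlikely to help, because endotoxin-free material can be active too.

His first task is to change the control. He needs IRS661's own bases rearranged into a fully phosphorothioated 20-mer, with the inhibitory motif at the 5′ end removed and no CpG dinucleotides or guanine runs created. He should choose a previously tested scramble or screen two. Control and antagonist should both start at 1 µM, with revalidation at any higher dose, where backbone inhibition could make the antagonist look too weak.

Next comes the most important addition, a grid of nine conditions. Vehicle, scramble and IRS661 are each combined with plain medium, transfection reagent alone and complexed agonist. Every cytokine he plans to report must be measured in all nine.

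He can accept the scramble if it leaves agonist-free wells at baseline and gives a stimulated response equal to vehicle. That ratio should sit close to one across independent cultures, with uncertainty far below the effect of interest. Stimulation means choosing another scramble, whereas inhibition means titrating down.

Finally, he should subtract the unstimulated vehicle baseline from each stimulated value and compute both 1 − (IRS661/vehicle) and 1 − (IRS661/scramble). If they differ, the control is still shaping his conclusion.

Support for this concern is limited, the mechanism is unexplained, and it has not been established in human cells. Scrambles are also only partly characterized, which is why he needs the grid in his own assay.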